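A cell biologist naturally trusts a young stock of mutant cells to be mutant. But hamster lines meant to lack the surface sugar heparan sulfate can harbour cells that make it. These cells, whose origin is unknown, can take over within weeks, until the negative control binds test proteins much like its parent.

Yeast geneticists meet a similar surprise when they leave the DNA-cutting enzyme Cas9 switched on to shuffle a genome. Days of exposure yield about as many changes per survivor as hours do. Most survivors have lost the enzyme's gene, probably through the cutting itself. In both cases, the cells finally examined differ from those the experimenter meant to study.

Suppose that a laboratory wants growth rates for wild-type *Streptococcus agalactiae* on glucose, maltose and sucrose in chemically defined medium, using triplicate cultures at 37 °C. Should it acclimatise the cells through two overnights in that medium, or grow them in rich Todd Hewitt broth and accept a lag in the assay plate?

Acclimatisation offers the same opening for replacement as those weeks of culture or days of cutting. Here the newcomers are mutants of FabT, the repressor of fatty acid synthesis, which defined medium can enrich within one to three overnights. Missing fatty acids may be the reason, and the evidence is limited to one strain and recipe. The risk is that mutant growth gets credited to the wild type.

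Take the second route. Grow three colonies separately overnight in Todd Hewitt, refresh them to an OD600 near 0.4, wash twice in sugar-free defined medium, and start the assay at 0.05. Report lag separately, fitting the slope after the first one or two doublings. Because selection can also act in the plate, sequence *fabT* from the inoculum and from the whole final population on each sugar.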